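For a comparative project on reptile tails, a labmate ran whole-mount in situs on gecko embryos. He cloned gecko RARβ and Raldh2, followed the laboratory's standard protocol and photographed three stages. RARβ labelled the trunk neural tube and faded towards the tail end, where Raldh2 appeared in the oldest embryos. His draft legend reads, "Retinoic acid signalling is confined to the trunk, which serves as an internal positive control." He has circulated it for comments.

The images support a statement about RARβ expression, but the claim about signalling needs more work. A target gene can respond well in one tissue and poorly in another, so the trunk cannot vouch for the tail. The late chick tailbud is the warning here: RARβ is weak despite active signalling, which Crabp2 reveals. The former has DR5 response elements and the latter DR1/DR2.

He should clone gecko Crabp2, confirm that it is not Crabp1, and compare both targets in sections, adding Cyp26a to locate degradation. The essential control is to block signalling in the tail itself. Chick conditions offer a starting point: culture matched tail explants for 24 hours with vehicle, 5 µM RAR and RXR antagonists, or 1-10 µM disulfiram, and develop the colour together. A target qualifies if its tail staining declines while the tissue stays healthy. Induction by 100 nM all-trans retinoic acid is only supporting evidence.

The chick evidence is qualitative and may not transfer to geckos. For now, the legend should say, "RARβ staining is weak in the tail end."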